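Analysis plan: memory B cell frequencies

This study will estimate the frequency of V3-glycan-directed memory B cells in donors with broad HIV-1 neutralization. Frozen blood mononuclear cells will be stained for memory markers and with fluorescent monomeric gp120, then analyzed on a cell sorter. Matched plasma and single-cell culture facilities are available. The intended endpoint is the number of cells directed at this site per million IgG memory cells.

Establish each donor's N332 dependence by neutralization before interpreting an empty gp120 gate. We will titrate plasma on single and double supersite glycan knockouts and their parental pseudoviruses. Our operational definition is an ID50 more than halved in a minimum of four backgrounds, drawn from different subtypes where possible.

The reason is that monomeric gp120 removes little activity from some broad plasmas that require these glycans. That observation is not uniform across laboratories, and it concerns plasma, so its relevance to our cell staining must be tested. A preference for assembled trimers is only one possible explanation.

As an exploratory check in dependent donors, we will add an Env trimer probe, index-sort both gp120-positive and trimer-only cells, and test their antibodies on the same virus pairs. Knockout-sensitive neutralizers among the trimer-only cells would show that gp120 staining misses relevant cells.

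Counts will be reported as probe-binding frequencies, with site assignments based on the recovered antibodies. Donors with knockout-sensitive plasma will remain classified as N332 responders even when gp120 stains no cells.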